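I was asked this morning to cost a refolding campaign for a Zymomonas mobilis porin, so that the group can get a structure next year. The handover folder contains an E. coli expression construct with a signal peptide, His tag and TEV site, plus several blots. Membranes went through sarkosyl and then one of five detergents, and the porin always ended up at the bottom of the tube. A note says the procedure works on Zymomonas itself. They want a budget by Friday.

What catches my eye is that all five detergents were applied to a sarkosyl pellet. Those could be five repeats of one failure. Sarkosyl can leave a porin made in E. coli insoluble in the very detergent that would release it from untouched membranes, and success in Zymomonas doesn't rule that out. I have no grounds yet for calling it misfolded or paying to refold it.

The budget hinges on a pilot. I'll divide fresh total membranes, pretreat only one half with sarkosyl, and try 1% SB3-14 and 5% Elugent on each. Every supernatant and pellet goes on the blot in equivalent amounts, including the wash in case the porin leaves there. I also need a cleavage test in both detergents, because SB3-14 can knock out TEV.

If direct Elugent extraction looks good, I'll price these steps:

1. I homogenise total membranes in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl containing 5% (v/v) Elugent and EDTA-free protease inhibitors, then rotate overnight at 4 °C.
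2. I clear the extract at 100,000 × g for an hour.
3. I dilute it fourfold and cycle it over nickel resin for another night at 4 °C.
4. I wash in 0.25% Elugent with 30 mM imidazole and step to 250 mM to elute.
5. I add His-tagged TEV, dialyse to 10 mM imidazole overnight at room temperature, and keep what flows through nickel.
6. I gel-filter into 0.45% (w/v) C8E4, since Elugent is a mixture and I want a defined detergent for crystals.

The columns take over sarkosyl's job of removing inner membrane proteins. Oligomeric state and unheated versus boiled gel lanes will then tell me about folding.

I shouldn't promise a rescue. The precedent is thin, the mechanism is unexplained, and plenty of porins tolerate sarkosyl. On Friday I'll request the pilot and make any refolding money conditional on its outcome.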